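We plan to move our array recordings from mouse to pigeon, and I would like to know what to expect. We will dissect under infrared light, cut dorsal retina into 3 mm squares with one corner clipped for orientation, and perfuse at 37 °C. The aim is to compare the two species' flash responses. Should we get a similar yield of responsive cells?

Your procedure involves injuring live tissue minutes before you assess it. Cells can respond to such treatment at once, and their response then gets credited to the species. Plant biologists meet this when Agrobacterium carries a reporter into cotton seedlings: inoculation turns on wound genes, so apparently normal promoter activity may partly reflect infection.

For you the provocation is the cut edge. Mouse retina normally tolerates it, but in bird retina a minor injury can launch spreading depression, a wave of depolarisation covering a few millimetres each minute. I suspect that your pigeon yield will be low or erratic, and that you could report preparation damage as a species difference.

The specific warning comes from practical experience in chicks, where corners tend to set off these waves. Your clipped square has five. Cut a rounded piece 2–3 mm across in oxygenated, high-magnesium Ringer, and record orientation in a drawing. Use an area that has never folded, even at the cost of size. Since this is unconfirmed in pigeon, try both shapes first. If corners are the trouble, milky fronts should tend to begin at them, and rounded pieces should respond more consistently to repeated flashes.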